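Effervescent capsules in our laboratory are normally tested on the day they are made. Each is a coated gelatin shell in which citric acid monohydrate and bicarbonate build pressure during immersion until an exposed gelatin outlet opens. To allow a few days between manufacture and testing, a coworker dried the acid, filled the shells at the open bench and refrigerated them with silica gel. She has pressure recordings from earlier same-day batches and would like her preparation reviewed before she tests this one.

Most people would begin by drying everything, since moisture sets off effervescent powder. Here, however, bursting is a race between climbing pressure and an outlet that appears to grow weaker as it soaks. The coating lets in little water, so the crystals' own supply matters. Take it away and the capsule fires late, at perhaps two-fifths of its former pressure. Filling in room air also leaves the batch open to spoilage, and cold and silica gel each encourage cracking.

She should remake it with the monohydrate as supplied, weighing 1.2 g of bicarbonate for each gram of acid and loading about 420 mg into each size 000 capsule. The thing to dry is the atmosphere. Mixing, filling and closing the joint with UV-curing adhesive all belong in a glove box at 15–19% relative humidity. She should shut the foil bags there, heat-seal them and shelve them at room temperature without silica gel. For around three days, they should burst about as hard, though less promptly.

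Only a need for unchanged timing justifies drying the acid as well, under vacuum at 55 °C over three nights. In that case the outlet must be sheltered while gas accumulates. She would use a more water-permeable polyurethane in place of lacquer around the powder, then give the body and outlet three dips in a 7% ethanolic enteric polymer that dissolves above pH 5.5. That covering can double the pressure or better, and the polyurethane brings no gain without it. The capsules then spend 30 minutes in simulated gastric fluid before entering intestinal fluid. Waiting an hour invites rupture.

Experience is confined to small-scale, short-term use of UV-crosslinked capsules with 0.5 mm outlets. She should therefore trace at least five fresh and five aged capsules against her required pressure, writing down filling humidity, delay, rate of rise and where each broke. Lumps and holed walls imply premature reaction. A long delay without damage implies an overly dry fill.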